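A T cell that releases its granules briefly displays CD107a on its surface. I've been reading that this marker can reveal recognition of normal cells while the cytokine TNFα barely moves, probably because making cytokine takes stronger stimulation. Someone watching only TNFα could pass a self-reactive receptor as tumor-specific.

What I take from this is that choosing a demanding response as evidence hides whatever is real but fails to provoke it.

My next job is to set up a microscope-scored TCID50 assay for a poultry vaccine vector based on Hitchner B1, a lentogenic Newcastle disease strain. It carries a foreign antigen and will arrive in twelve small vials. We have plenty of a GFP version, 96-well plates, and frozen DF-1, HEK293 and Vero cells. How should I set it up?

Here infection corresponds to recognition, and visible damage to the cytokine. If my cells become infected without changing much, I'll get a low titer and we'll put too much vaccine in each dose.

The analogy can't choose the cells, so I must borrow from the related LaSota vectors. A vaccine construct there can produce mere isolated rounding on HEK293 and nothing discernible on DF-1, although DF-1 comes from chicken. A GFP construct can meanwhile make HEK293 look adequate. For B1 this is only a suspicion, but I won't settle it using the plentiful reporter.

I'll titrate the actual vaccine on triplicate plates across candidate cells and media, looking for early, clear damage, the highest titer and healthy mocks. My first choice is adherent Vero in glutamine-supplemented, serum-free VP-SFM, with 1 µg/mL TPCK-trypsin in every well, scored for aggregates and a disrupted monolayer on days 4 and 7.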